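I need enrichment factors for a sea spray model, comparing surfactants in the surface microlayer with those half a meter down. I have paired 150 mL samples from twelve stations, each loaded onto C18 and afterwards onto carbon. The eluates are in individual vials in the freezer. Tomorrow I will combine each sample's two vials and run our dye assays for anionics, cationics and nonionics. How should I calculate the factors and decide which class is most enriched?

Leave those vials uncombined, because your ranking depends on it. The C18 vial holds most of the recovered anionics, which would mask the cationics in the carbon vial. This bias need not cancel in a ratio. If the microlayer has proportionally more anionics, its cationics will be hidden more strongly, and real enrichment could look like depletion.

1. Evaporate each vial and add a known volume of ultrapure water, about 4 mL.
2. Measure all three classes in every vial against the matching cartridge blank. Neither sorbent is fully selective.
3. For each class and depth, calculate (C_C18 × V_C18 + C_carbon × V_carbon)/150 mL, using the extract concentrations and redissolved volumes.
4. Divide the microlayer value by the subsurface value at each station, and compare classes across stations.

Before ranking, add cationic standard to extract replicates from both depths. If little is recovered, flag that station's cationic factor, and never enter a nondetect as zero. Also flag nonionic factors wherever cationics approach nonionic levels within an extract, since they inflate cobalt thiocyanate readings.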